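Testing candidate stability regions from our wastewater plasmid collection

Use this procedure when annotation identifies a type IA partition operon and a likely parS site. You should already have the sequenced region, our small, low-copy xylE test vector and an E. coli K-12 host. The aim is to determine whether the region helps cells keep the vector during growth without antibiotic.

1. Confirm rapid loss of the empty vector, because a stable vector cannot reveal improvement.
2. Clone the whole operon, its promoter and parS between two symmetric, high-affinity lac operators. With direct cloning, ParB can spread outward and silence vector genes, making a functional cassette appear inactive.
3. **Put lacIq on the backbone.** The operators need bound LacI to obstruct ParB. With only the host's supply, retention may stay near the empty vector's level.
4. Keep the origin, replication genes, marker and xylE outside the operators, where they are shielded.
5. Leave out lac inducers, which release the repressor.
6. Grow three independent cultures without selection, plating nonselectively at 0, 20 and 40 generations. Divide plasmid-bearing colonies by total colonies. Verify xylE scoring by replica plating, since color could mislead.
7. Include empty and cassette vectors with and without lacIq, and measure copy number by qPCR. A benefit seen only with lacIq points to interference from spreading.
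8. Repeat these controls in every new host, because evidence for the barrier is narrow and indirect.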